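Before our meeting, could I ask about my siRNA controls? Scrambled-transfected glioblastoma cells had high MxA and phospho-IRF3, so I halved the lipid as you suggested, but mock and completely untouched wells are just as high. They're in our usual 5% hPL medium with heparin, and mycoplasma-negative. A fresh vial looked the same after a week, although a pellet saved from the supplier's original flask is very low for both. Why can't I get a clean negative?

My best bet is the hPL, which can itself activate IRF3 and induce IFN-beta and MxA in glioblastoma cells, so your negatives may already be stimulated. Untouched wells rule out transfection as the main cause, and the low supplier pellet suggests the signal appears under your conditions.

1. The hPL is the first thing to remove. Halving it can leave the signalling on, and another lot may do the same. The trigger is uncertain, and heparin could contribute.
2. Your cultures may be more crowded or stressed than the supplier's, releasing DNA from dying cells. Feed regularly and harvest at about 70% confluence.
3. The supplier pellet may look falsely low if it was stored or lysed differently, especially for phospho-IRF3. Compare it with fresh samples on one gel, with total IRF3 and a loading control.

To separate these, split one culture at matched density into your current medium, 10% FBS, and FBS plus heparin. Collect at days three and seven and after two or three passages, because MxA protein fades slowly and recovery time is uncertain. IFIT1 qPCR will show a change sooner. Normalise everything to the FBS cells. Also thaw a vial directly into the supplier's medium, if it is hPL-free.

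Once the FBS baseline is low and stable, bank those cells and run the knockdowns in one FBS lot. Recheck mock and scrambled wells, with transfected poly(I:C) as a positive control. If everything stays high, adapt for longer or start from fresh reagents and supplier stock never grown in hPL.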